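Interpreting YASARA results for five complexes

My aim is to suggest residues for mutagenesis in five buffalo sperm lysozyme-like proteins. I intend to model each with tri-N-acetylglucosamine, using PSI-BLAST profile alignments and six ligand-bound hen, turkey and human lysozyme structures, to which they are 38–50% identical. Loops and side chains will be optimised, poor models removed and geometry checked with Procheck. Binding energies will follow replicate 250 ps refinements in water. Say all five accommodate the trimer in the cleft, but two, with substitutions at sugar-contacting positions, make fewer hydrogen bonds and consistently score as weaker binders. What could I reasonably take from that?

Homology models inherit their templates' backbone, so the first question is whether template choice could have created this pattern. That would require a different fold or misaligned cleft residues. At 38–50% identity, with profile alignments and a compact, disulfide-stabilised lysozyme fold, both are unlikely. All five proteins also share the same templates, and the weaker scores coincide with real sequence changes at sugar contacts, which gives a direct chemical explanation for the lost hydrogen bonds. The short refinements support a qualitative ranking, although the energies are not measured affinities.

You can reasonably conclude that all five probably retain a cleft able to accommodate tri-N-acetylglucosamine, and that two are predicted to bind it more weakly. Prioritise the substituted positions whose contacts are lost across replicates. Restore the lysozyme residue in the two weaker proteins, expecting stronger binding, and make the reciprocal changes in a better-scoring protein, expecting weaker binding.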